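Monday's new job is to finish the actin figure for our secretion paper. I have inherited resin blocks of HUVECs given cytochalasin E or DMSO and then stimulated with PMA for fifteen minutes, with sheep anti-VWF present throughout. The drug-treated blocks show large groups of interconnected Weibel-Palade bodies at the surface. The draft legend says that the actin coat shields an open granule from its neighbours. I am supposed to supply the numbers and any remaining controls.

My first thought was that granules without actin stay open longer and so collect more partners. That cannot be sufficient, because with cytochalasin alone they can persist for over five minutes while neighbouring sites remain separate. The big increase needs antibody in the medium too, and every block I have contains it. The DMSO blocks cannot reassure me, since antibody has little effect until release is also slowed. I need fresh samples.

1. I will prepare DMSO and cytochalasin cultures, each stimulated with and without the sheep antibody.
2. I will identify opened granules by applying anti-VWF and 10 nm gold to fixed, unpermeabilised cells.
3. I will trace them through serial sections and calculate what fraction clearly touch another granule. The antibody-free difference between drug and DMSO gives the drug's effect. Taking that away from the difference with antibody gives the interaction.
4. I will tally clathrin-coated buds joined to each fused granule in at least one section, omitting uncoated tubules. Retained cargo probably stalls retrieval, so plentiful buds could mean that they are failing to pinch off.
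5. I will test that idea with 25 µM Dynasore given 15 minutes ahead, and with AP-2 knockdown separately, checking for blocked transferrin uptake in both. Each should raise cumulative fusion. Knockdown cells have more granules, so I must compare fractions.
6. I will watch fluorescent VWF in living cells without antibody to establish which granule fuses first. Losing sight of emptied granules will make this estimate lower.

If the groups appear only with drug plus antibody, the legend must describe obstructed release instead of shielding. Any excess without antibody would still leave impaired release or retrieval to consider. I should also state that touching membranes are a proxy for fusion, and that nobody has directly shown fusion machinery accumulating on these granules.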